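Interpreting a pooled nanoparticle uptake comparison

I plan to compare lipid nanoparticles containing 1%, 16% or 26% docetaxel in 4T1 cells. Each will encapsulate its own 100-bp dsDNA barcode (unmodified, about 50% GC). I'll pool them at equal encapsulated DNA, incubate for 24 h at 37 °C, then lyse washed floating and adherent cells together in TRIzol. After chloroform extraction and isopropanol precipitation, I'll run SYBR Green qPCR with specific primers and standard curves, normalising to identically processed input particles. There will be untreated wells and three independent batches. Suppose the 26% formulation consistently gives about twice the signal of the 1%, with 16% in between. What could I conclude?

TRIzol's aqueous-phase protocol was designed for RNA, and acidic phenol sends much DNA into the interphase and organic layer, so recovery of your short duplexes may be poor. To create your trend, though, it would have to favour one barcode twofold. The reagent dissolves the particles, leaving three duplexes of matched length and composition in the same tube, so their losses should be shared. This threatens sensitivity and absolute quantification much more than ratios. Check that signals lie within the standard curves and well above untreated wells, and switch to a small-fragment DNA extraction if they don't.

Could the sequences themselves produce the ranking? Encapsulated DNA is hidden during uptake, and similar unmodified duplexes are unlikely to differ twofold in degradation. Your standard curves and input normalisation cover amplification and recovery differences. Swapping barcodes would confirm this, but I wouldn't expect it to alter the result.

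Docetaxel toxicity is also unlikely to explain it, because all three formulations share the same cells and drug exposure, and collecting floating cells limits selective loss of the most heavily loaded ones.

You could conclude that cell-associated barcode rises with docetaxel content, with the 26% formulation giving about twice as much as the 1% per unit of input DNA at 24 hours. That supports greater relative uptake by 4T1 cells under pooled conditions. Report it as net accumulation, since this endpoint includes retention and any wash-resistant surface binding, and does not measure cytosolic release.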